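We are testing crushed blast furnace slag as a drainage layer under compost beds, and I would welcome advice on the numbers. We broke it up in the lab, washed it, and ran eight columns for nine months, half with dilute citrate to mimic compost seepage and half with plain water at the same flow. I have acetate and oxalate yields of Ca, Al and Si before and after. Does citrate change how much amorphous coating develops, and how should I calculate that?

Most people would subtract the unused slag and call the remainder coating. However, freshly crushed silicate rock can lose enough extractability during leaching to make that remainder negative, despite washing. Slag may well behave similarly, though I am extrapolating. Check whether your water columns yield less than unused slag, remembering that a rise would not rule out the loss.

Present the before and after values simply as amounts extractable by each reagent. Then calculate citrate minus water at nine months, with a confidence interval. That measures citrate's relative effect on extractability. Claiming a coating requires examining the grains.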